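Growing lymphatic endothelial tubes in serum-free 3D gels

In serum-free collagen or fibrin, human lymphatic endothelial cells fed IL-3, SCF, SDF-1α, FGF-2 and insulin form mostly cords with few tubes, which appear to fall apart. Add forskolin, IBMX, SB239063 and tubacin from the first feed. This gives branched networks with open lumens within two to three days, without VEGF-C or phorbol ester.

The five factors alone remain right for blood endothelial cells, whose tubes can last weeks. That is not a like-for-like comparison, since tissue source, passage and assay details could contribute alongside lymphatic identity.

The drugs may oppose excess contractility and regression signaling, or they may directly promote lumen formation or survival, replacing a missing signal such as VEGF-C. The recipe applies either way.

1. Suspend cells at 2 million/mL in 2.5 mg/mL collagen I, and polymerize for 30 minutes.
2. Have ready Medium 199 with insulin-containing Reduced Serum Supplement II, 50 ng/mL FGF-2, and 40 ng/mL each of IL-3, SCF and SDF-1α.
3. Add 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin, and feed immediately after polymerization.
4. At 48 hours, replace the medium, keeping all factors and drugs. Add any regression stimuli now, leaving some gels unstimulated.
5. Fix at 72 hours. Stain some gels for CD31 to confirm lumens in confocal cross-sections, and others with toluidine blue to measure tube area at predetermined positions.

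TNFα, IFNγ and thrombin each cause regression within a day despite the drugs, with TNFα the strongest. For a positive regression control, combine 10 ng/mL TNFα, 10 ng/mL IFNγ and 1 µg/mL thrombin. To protect tubes during this challenge, replace tubacin with 10 µM TCS HDAC6 20b and add 25 µM SB415286.

With the four drugs present, 10 ng/mL IL-1β causes no detectable regression within a day. This could reflect low receptor expression or masking by the drugs, which protect blood endothelial tubes from IL-1β. Before calling any stimulus inactive, check for masking, first by withdrawing the drugs at 48 hours and comparing stimulated with unstimulated gels. That comparison is informative only if unstimulated tubes survive withdrawal.

The method holds for human dermal lymphatic cells at passages 3–9, for up to 72 hours, in collagen I or in fibronectin-containing fibrin. For fibrin, add aprotinin and extra glucose to the medium. Check before relying on the method for longer cultures, other cell sources, or media containing serum or VEGF-C. Some of the drugs may be dispensable, so omit them singly before simplifying the recipe.

By default, use the five factors plus all four drugs from the first feed.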